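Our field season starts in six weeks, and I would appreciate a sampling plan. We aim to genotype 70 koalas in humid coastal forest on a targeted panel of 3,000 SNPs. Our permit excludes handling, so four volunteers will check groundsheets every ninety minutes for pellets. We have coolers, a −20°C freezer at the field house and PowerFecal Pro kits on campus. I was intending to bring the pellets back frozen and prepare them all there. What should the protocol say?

Make one change above all: have the volunteers shake each fresh pellet in lysis buffer, and freeze only the liquid. Koala cells lie on the pellet's surface. If you freeze pellets and shave that layer off on campus, you risk losing around two thirds of your loci, whereas washing can give call rates near those of tissue and is more consistent between animals.

1. Choose tubes in which a pellet can move freely, and prefill each with 800 µL of CD1.
2. Before the season, try a few shaking times and strengths on pellets from the same animals. Pick a routine that genotypes well and leaves pellets whole, then train all four volunteers in it.
3. At each sheet, promptly put one firm pellet into a labelled tube, cap it and shake so that every side is washed. Merely leaving it in buffer helps little.
4. Lift out the pellet with clean forceps and keep the wash in the cooler.
5. Freeze it at −20°C as soon as possible. Unfrozen storage is untested, so arrange frequent runs to the house or borrow a portable freezer.
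6. Transport the washes frozen and extract within a month.
7. Put the liquid directly into the kit's first step. Incubate for one hour at 65°C, vortex for seven minutes at maximum speed and complete the protocol. Elute in 100 µL and concentrate to 50 µL.
8. Score each sample as uncalled loci divided by 3,000. Look at the mean, the worst samples and the fraction passing your threshold. DNA yield is a poor guide because it includes microbes and leaves.
9. Genotype second pellets from some animals, since called genotypes can still be wrong.

Where washing is impossible, swab the fresh surface and expect occasional severe failures. The evidence covers a narrow range of conditions, although yours fit well. Test any old, dry or soft droppings separately before relying on them.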